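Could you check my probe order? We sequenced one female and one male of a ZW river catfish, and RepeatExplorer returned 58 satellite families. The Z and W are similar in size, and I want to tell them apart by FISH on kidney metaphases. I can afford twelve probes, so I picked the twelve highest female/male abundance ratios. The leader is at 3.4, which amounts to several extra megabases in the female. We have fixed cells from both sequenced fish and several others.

That order could mistake autosomal variation for W linkage while omitting your best markers. Even your leader's extra megabases could be a polymorphic autosomal cluster. Meanwhile, a ratio near 1 can hide a W block diluted by autosomal copies, or equal blocks on different arms of Z and W.

Reserve at least six probes for families chosen regardless of ratio. Start with any known from relatives' sex chromosomes, then any sharing a supercluster with ribosomal DNA. Fill up with clearly tandem families, both the most abundant and some at roughly 0.1–0.25% of the genome.

Spend the others on families with library-normalized ratios of at least 2, no male reads, or ratios below 0.75. Take the most abundant in each direction first, but keep rare, strongly female-biased candidates, which can be W-exclusive.

This split is a judgment call based on few species, so let your slides decide. Hybridize several fish per sex, including the sequenced pair, and look for consistent differences in arm, position, site number and intensity.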